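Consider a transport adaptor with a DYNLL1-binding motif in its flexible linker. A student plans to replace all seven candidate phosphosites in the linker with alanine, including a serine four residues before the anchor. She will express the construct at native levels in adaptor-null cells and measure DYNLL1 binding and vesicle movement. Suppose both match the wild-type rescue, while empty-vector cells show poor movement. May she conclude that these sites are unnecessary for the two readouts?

She may. Substitutions beside an anchor complicate interpretation when binding falls. In 53BP1, for example, a flanking alanine reduces DYNLL1 binding, probably by weakening the site directly, so a defect cannot simply be assigned to missing phosphate.

Here binding and movement are both normal. Neither losing the phosphates nor replacing the side chains has produced a defect, which leaves nothing for phosphatase comparisons or redesigned mutants to explain. She should use the construct as planned and report that the seven sites are dispensable for these readouts in this backbone.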